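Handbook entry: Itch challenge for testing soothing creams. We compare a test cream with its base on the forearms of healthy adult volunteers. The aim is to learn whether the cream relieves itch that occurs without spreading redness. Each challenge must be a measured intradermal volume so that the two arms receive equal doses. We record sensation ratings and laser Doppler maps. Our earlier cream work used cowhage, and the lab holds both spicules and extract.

Spreading redness on these maps arises when mechano-insensitive C-fibres fire, and their recruitment depends on both agent and route.

1. Do not inject cowhage extract. Although spicules barely cause flare, injection causes a large one and more pain, probably by reaching deeper endings. Injected chloroquine also causes flare.
2. Prepare sterile β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL in synthetic interstitial fluid, pH 7.4. Both largely spare those fibres, and slight local redness from BAM8-22 is acceptable. Avoid the much stronger spicule-loading solutions.
3. Inject 50 µL per site, at least 10 minutes apart. Include vehicle and histamine sites to show what local and spreading responses look like.
4. Scan beforehand and at 1.5 and 3.5 minutes. Rate itch and pain separately, 0–10, every 10 seconds for 6 minutes, which covers most of the sensation.
5. Multiply pixels above baseline noise by pixel area, keeping the larger result. Check a provisional 1 cm² cutoff against the controls.
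6. Pilot on base-treated skin first, because the evidence is limited and may not extend to pretreated skin.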